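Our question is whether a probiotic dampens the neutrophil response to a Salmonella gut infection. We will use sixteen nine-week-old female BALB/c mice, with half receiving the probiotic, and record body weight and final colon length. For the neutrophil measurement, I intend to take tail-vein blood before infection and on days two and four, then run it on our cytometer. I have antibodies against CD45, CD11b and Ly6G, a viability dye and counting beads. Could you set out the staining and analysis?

Your panel is right for this job. Ly6G misleads when the sample is mouse distal colon, where the epithelial cells express it themselves even without infection. Although your infection is in the gut, you are counting cells in blood, which contains no colonic epithelium. Ly6G is a sound neutrophil marker there.

1. Collect blood into EDTA tubes and mix gently to prevent clotting. Bleed both groups at the same time of day on each occasion.
2. Transfer a measured volume, such as 20 µl, into each staining tube. Add Fc block and leave for 10 minutes.
3. Add the CD45, CD11b and Ly6G antibodies at their working concentrations. Incubate for 30 minutes at 4 °C in the dark.
4. Lyse the red cells, wash gently and apply the viability dye according to its instructions. Fix the samples as your facility requires for infected animals.
5. Add a known number of well-mixed counting beads just before acquisition. Set compensation with your usual single-stained controls, and keep the instrument settings constant across days.
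6. Gate on single, live, CD45-positive cells, then take the CD11b-positive, Ly6G-high population as neutrophils. Count the beads in a separate gate.
7. Calculate neutrophils per microlitre as (neutrophil events ÷ bead events) × (beads added ÷ microlitres of blood stained).

Make that concentration your main outcome, since a percentage of leukocytes also moves when lymphocyte numbers change. Plot each animal's three values, and compare the groups with a model that includes treatment, day and their interaction, with mouse as a random effect. A smaller rise from baseline in the probiotic group would indicate a dampened circulating response.

Go ahead with the three antibodies you have, and report CD11b-positive, Ly6G-high cells per microlitre of blood as your neutrophil count.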